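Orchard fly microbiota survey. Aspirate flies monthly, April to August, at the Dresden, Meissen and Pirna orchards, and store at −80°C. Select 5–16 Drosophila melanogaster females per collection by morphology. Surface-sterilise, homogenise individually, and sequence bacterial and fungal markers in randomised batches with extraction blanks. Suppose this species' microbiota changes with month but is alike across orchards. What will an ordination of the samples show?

An ordination places flies together when their communities are similar. Under the stated supposition, month supplies a systematic difference and orchard does not. Randomised batches keep processing effects from lining up with either, and the blanks help identify contaminants in flies with few microbes.

Host identity deserves consideration, because female Drosophila simulans are very hard to distinguish from D. melanogaster, and their share may rise in late summer. To change the picture, however, they would have to be numerous, unevenly distributed among orchards or months, and different in microbiota by an amount comparable to the seasonal change. The two species feed on the same fermenting fruit and acquire most of their gut bacteria and yeasts from it, so the host difference is likely to be modest. Some misidentified females would probably fall near the other flies from their month. A species-diagnostic PCR on the existing extracts could confirm this, but the prediction is unlikely to depend on it.

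Wolbachia is another possible influence, since it can dominate bacterial reads from whole infected females and separate them from uninfected ones. Removing those reads before calculating distances, and checking that enough others remain, deals with this as part of routine processing. The fungal ordination is not subject to that swamping.

The ordination should therefore show samples grouping by month, with Dresden, Meissen and Pirna flies intermingled within each group. If the change is gradual, the groups will form a progression from April to August, with neighbouring months overlapping. Individual wild flies vary considerably, so broad clouds with shifted centres are more likely than tight clusters, and the bacterial and fungal patterns may differ in strength. A permutation analysis that treats each orchard's monthly collection as the sampling unit should attribute variation to month and little to orchard.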